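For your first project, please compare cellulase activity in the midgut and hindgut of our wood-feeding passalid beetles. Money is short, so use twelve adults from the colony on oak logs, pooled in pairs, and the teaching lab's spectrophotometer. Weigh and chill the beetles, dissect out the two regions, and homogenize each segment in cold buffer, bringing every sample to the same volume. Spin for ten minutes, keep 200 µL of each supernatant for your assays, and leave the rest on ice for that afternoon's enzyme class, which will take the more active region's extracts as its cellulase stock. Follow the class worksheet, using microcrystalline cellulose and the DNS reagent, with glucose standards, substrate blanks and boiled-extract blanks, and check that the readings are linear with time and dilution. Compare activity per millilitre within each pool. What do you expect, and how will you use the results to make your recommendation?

I tentatively expect the midgut extract to be more active, since enzymes secreted there should stay in solution. The hindgut houses much of the microbial community and could win, but its cellulases may be attached to cells or wood fragments. Either way, microcrystalline cellulose is digested slowly, so I expect modest readings.

That attachment worries me at first, because the spin could discard much of the hindgut's activity. The more wood a segment contains, the more enzyme it could carry into the pellet. If I were deciding where the beetle digests most of its cellulose, that might reverse my answer. But the class will use the very supernatants I am testing, with the same worksheet and substrate. Enzyme in the pellet is unavailable to them too, so recovering it would not improve my recommendation. Likewise, a larger segment may win simply by contributing more material, but activity per millilitre is what matters in a stock.

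Sugar already in the gut could masquerade as product, though the boiled-extract blanks should account for it. If accessible cellulose runs short or accumulating product slows the reaction, the time and dilution checks should show it. My 200 µL has to cover those checks, so I will be pipetting small portions, and a few hours on ice seems unlikely to change the ranking of what remains.

I will follow the plan as given and calculate the midgut minus hindgut difference for each of the six pools. If one region is consistently higher and clearly above its blanks, I will recommend it, describing the result as soluble cellulase activity in these extracts. If they are similar, either will serve, and if neither rises above its blanks, I will tell the instructor before class begins.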